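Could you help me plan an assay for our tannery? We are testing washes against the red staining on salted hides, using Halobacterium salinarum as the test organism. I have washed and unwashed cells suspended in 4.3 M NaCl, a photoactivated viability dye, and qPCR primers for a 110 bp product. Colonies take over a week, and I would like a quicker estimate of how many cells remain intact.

Brine, and apparently the S-layer, hinder propidium monoazide (PMA), making dead cells look alive. Resuspend in 2 M NaCl, 25 mM KCl and 15% sucrose, which keeps live cells intact. Add 5 mM EDTA for 10 minutes and confirm rounding. Give half 50 µM PMA, then give both halves 10 minutes of darkness and 40 of blue light on ice. Replace your primers to amplify about 580 bp. Expect PMA to delay killed controls over 10 cycles, versus roughly six without EDTA or three with short products. Check that live controls barely shift.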